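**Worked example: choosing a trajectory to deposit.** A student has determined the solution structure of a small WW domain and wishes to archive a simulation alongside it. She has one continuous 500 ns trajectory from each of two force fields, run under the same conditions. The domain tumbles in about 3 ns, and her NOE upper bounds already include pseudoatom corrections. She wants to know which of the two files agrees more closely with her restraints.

NOE intensities arise from a whole population of moving molecules, so each bound applies to an average over conformations. When a simulation is split among independent replicates that visit different conformations, scoring them separately overstates the violations, and they must first be pooled. Here each force field has one continuous trajectory. That trajectory is already the entire available ensemble, so the ordinary procedure of scoring each file and comparing the numbers is correct.

1. Discard the same equilibration period from both trajectories, and analyze windows of equal length.

2. For each restraint, calculate R = ⟨r^−6⟩^(−1/6), where r is the proton separation and the brackets denote the mean over frames. The sixth power is appropriate because the window is far longer than the tumbling time.

3. Find each violation as v = max(0, R − upper bound). Use the bounds as supplied, measuring to the corresponding pseudoatoms, since correcting them again would make them too generous.

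4. Add the violations and divide by the total number of restraints, including those that are satisfied.

5. Look over the largest values, as in any restraint analysis. If they gather on one residue, consult the spectra. Should an assignment need changing, rescore both files and give the original and revised figures.

6. Confirm that the domain stays folded by following its RMSD, radius of gyration, secondary structure and native hydrogen bonds. Compare surface areas with the experimental structure, and J-couplings with any measured values.

7. Report both scores, and deposit the file with the lower one if its structural checks are sound. If the scores are nearly equal, either will serve.

Her conclusion concerns these two files, so it needs no significance test. Many proteins and a mixed-effects model would become necessary only if she wished to rank the force fields themselves.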